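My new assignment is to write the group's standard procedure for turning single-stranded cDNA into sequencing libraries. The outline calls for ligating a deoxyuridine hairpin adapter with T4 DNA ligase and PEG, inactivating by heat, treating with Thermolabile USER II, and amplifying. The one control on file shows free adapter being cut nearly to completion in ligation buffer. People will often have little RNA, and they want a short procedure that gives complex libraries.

The decision that matters most is what the DNA is sitting in when it meets USER II. Our control cannot settle that, because adapter in buffer does not represent a finished, heated ligation. There, only about a tenth of the ligated product gets cut, and twofold dilution does not rescue it. After purification, most is cut. The reason is unknown, so I will not blame PEG. Closed hairpins are poor templates, and extra cycles are unlikely to restore the missing diversity.

The procedure will read as follows.

1. Use an adapter with dU in the stem, which is cleaved more efficiently than the loop.
2. Cool the heat-inactivated 20 µL ligation and add 30 µL water.
3. Purify it on a silica column suitable for short single strands, eluting in 16 µL water. Do this even for scarce samples, since a loss of about a tenth brings roughly eight times more opened template.
4. Add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL).
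5. Hold at 37°C for 15 minutes. Extra enzyme or time is not a proven replacement for step 3.
6. Run a second column to remove most cleaved adapter pieces, which could form dimers with primers. No gel purification is needed at this stage.
7. Titrate the PCR cycle number afresh to avoid overamplification.

For validation, I will take a cDNA mimic of defined length through everything, including the heating. I will run equal amounts with and without USER II on a denaturing gel and quantify the intact ligated band. The cleaved fraction is 1 − (treated intensity / untreated intensity).

I will measure column recovery separately with a product-sized oligonucleotide. Usable template is then cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery. I expect roughly two thirds of ligated molecules to remain usable, although trace inputs may recover less well.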